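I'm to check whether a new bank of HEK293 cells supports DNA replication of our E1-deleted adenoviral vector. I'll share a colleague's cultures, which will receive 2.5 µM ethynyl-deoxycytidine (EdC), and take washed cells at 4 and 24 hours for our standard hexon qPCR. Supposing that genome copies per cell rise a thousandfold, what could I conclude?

These cultures contain a tag that only marks DNA if the host metabolizes it. With such tags, the amount marked can fall far short of the amount made. Indeed, EdC barely labels adenoviral DNA in HEK293, probably owing to selective kinases, and imaging it there takes vinyl-deoxyuridine and an intercalating acridine orange–tetrazine.

For that to mislead me, though, my measurement would have to depend on the tag. qPCR counts viral sequences without needing any EdC in them. The genomes may well go unlabeled, and the rise would mean just the same.

The 4-hour sample accounts for incoming vector, so a thousandfold increase would show that this bank supports vector DNA replication. I'll run the qPCR with its normal standards and no-template wells, and report the result on that basis.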